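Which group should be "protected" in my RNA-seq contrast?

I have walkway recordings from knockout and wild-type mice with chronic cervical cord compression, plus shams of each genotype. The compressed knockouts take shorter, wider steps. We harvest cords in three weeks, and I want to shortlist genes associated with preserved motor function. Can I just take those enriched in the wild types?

Labeling groups by gait is customary, but sore mice guard their steps, so a knockout that spares movement while heightening pain could invert your shortlist. Before harvesting, pair walkway runs with von Frey and tail flick tests. Assign labels from swim speed, which minimizes paw loading, and rotarod time, each relative to same-genotype shams. Leave rotarod until the final week, since practice might act as rehabilitation. If the knockouts are more sensitive yet perform better, they are your motor-protected group. Evidence for guarding is limited, so check whether a non-sedating analgesic improves their steps.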